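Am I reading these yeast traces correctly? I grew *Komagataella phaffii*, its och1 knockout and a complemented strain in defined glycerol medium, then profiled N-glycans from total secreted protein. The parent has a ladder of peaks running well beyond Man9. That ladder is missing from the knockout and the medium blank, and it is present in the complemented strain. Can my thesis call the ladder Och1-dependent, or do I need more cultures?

Your reading is sound. Other media become necessary when a parent does not make the glycans of interest and therefore resembles its knockout, as *Aspergillus fumigatus* does for Och1 in minimal medium. Your parent already produces the ladder in defined medium, so that concern does not apply.

Loss on deletion, absence from the blank and recovery on complementation justify calling the peaks Och1-dependent. Keep your medium and state the growth conditions. Before describing the ladder specifically as mannose outer chains, support that assignment with mass spectra and a mannosidase digest.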